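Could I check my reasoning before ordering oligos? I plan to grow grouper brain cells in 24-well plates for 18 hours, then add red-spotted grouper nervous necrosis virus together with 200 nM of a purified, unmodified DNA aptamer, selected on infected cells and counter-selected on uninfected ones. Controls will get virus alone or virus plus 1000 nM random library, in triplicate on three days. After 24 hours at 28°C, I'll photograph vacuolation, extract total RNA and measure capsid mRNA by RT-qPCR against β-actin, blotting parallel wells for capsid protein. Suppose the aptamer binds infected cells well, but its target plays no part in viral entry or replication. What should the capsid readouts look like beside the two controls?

It helps to follow one of your cells through the day. After 18 hours it has attached and spread, and then virus and aptamer arrive together. At first it resembles the uninfected cells used for counter-selection, so little aptamer should bind while the virus attaches and enters. Over the following hours it copies viral RNA, makes capsid protein and begins to vacuolate. As the infection-associated target appears, surviving aptamer binds and may be taken inside. On your premise, occupying that target interrupts nothing the virus needs.

Could the DNA itself make the cell too sick to produce virus? That would mimic protection, but it would take substantial injury, and 200 nM of purified, unmodified DNA is a mild exposure, roughly a few micrograms per millilitre. Without a transfection reagent, most stays outside or enters endosomes and is gradually degraded. Your library wells test general DNA effects at five times the dose, and β-actin normalisation allows for modest differences in cell number. The library cannot exclude sequence-specific toxicity, but nothing here suggests it.

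I would also consider whether the cell is still there to be measured at 24 hours. A very heavy inoculum could detach much of the monolayer and make both readouts noisy. Your photographs would show that, and it should affect all three groups alike, so it would not create an apparent aptamer effect.

You should therefore expect capsid mRNA relative to β-actin to be about the same with aptamer, virus alone and random library, giving fold changes near one. Capsid bands should be similarly intense, and vacuolation should be comparable. That result is fully compatible with good binding, because these readouts measure the progress of infection. You can order the oligos on the design you have.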